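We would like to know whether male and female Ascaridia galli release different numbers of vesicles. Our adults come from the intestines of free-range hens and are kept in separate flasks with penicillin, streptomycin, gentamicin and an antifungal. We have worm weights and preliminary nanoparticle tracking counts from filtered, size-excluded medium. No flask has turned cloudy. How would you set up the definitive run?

Control mycoplasma first, because uneven contamination could masquerade as a sex difference. It can accompany gut worms, persist despite your drugs and leave flasks clear. It can also follow vesicles through filtration and size exclusion to be counted alongside them.

Prepare 0.9% saline containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Wash at 37 °C, four times for 15 minutes and three times for an hour, always replacing the solution. Maintain half those concentrations in serum-free RPMI through every daily change. Gentamicin is not a dependable substitute for ciprofloxacin.

Screen each flask's daily harvest with a mycoplasma luminescence kit or PCR, plus agar, and exclude any that fails either. Stop collecting before motility drops, then compare particles per gram of worm per day. Check leftover preliminary medium by PCR before trusting those counts.

This regimen is unproven in poultry worms. Pilot it with and without ciprofloxacin, assessing contamination, motility, particle yield and vesicle activity.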